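When does a negative test say more about the conditions than about the candidate?

An enzyme that digests bacterial walls, fused to a peptide, can seem harmless to bacteria in near-neutral Tris buffer, yet kill them in another buffer at the same pH. Nobody knows why, and even its unfused parent may prefer different conditions.

A sensor that relies on a DNA strand changing shape as it binds can respond at one temperature and fall silent at another. Binding continues, but the strand is probably already folded, leaving little change to detect.

Either candidate could be discarded over a setting that happened not to suit it.

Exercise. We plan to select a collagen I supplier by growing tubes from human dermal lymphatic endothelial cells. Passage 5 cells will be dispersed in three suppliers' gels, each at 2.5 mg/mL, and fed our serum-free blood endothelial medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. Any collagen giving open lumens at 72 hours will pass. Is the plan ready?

Solution. A recipe made for one subject is being applied to its relative. Relatives can have different working ranges, so the newcomer may fail despite being capable. The cells correspond to the enzyme or DNA strand, and the medium to the buffer or temperature. Every gel is likely to score poorly, and good collagen would take the blame.

The analogies cannot supply the remedy, which here is an addition to the medium. On these five factors, dermal lymphatic cells mostly make cords that appear to fall apart. Add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin to the first feed, immediately after polymerization, and renew everything at 48 hours. This supports branched, open networks within 48–72 hours without VEGF-C. Include factors-only controls, and judge each collagen by lumens seen in confocal cross-sections.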